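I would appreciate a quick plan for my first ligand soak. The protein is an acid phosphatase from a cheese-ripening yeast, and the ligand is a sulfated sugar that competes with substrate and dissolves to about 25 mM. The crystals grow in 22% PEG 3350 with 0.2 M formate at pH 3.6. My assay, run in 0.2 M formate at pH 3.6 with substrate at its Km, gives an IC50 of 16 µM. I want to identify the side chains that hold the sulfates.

An ordinary soak in mother liquor is the right experiment. Sulfated mimics cause trouble when crystals grow at a pH where binding is far weaker than it is elsewhere, and then the crystals have to be moved. You measured tight inhibition in the very buffer and at the very pH of your drops, so you can stay there.

With substrate at Km, Ki = IC50/(1 + [S]/Km) comes to 8 µM. At 5 mM ligand, [L]/([L] + Ki) is about 99.8%. That figure is optimistic, since crystal packing can interfere, but your margin is wide.

Prepare mother liquor containing 5 mM ligand and confirm that it still reads pH 3.6. Transfer several crystals and harvest them after roughly 10 to 30 minutes. Pass each through the same solution made up with 20% glycerol, keeping the ligand at 5 mM so that it does not wash out. Freeze an unsoaked crystal as a reference.

Calculate a map before adding the ligand to your model. Once you can see both the ring and its sulfates, build it and list the contacting side chains.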